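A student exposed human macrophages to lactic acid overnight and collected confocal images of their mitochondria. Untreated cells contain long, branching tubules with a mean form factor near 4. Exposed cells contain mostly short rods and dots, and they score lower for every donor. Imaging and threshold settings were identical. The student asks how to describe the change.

The controls contain long tubules, so their score has plenty of room to fall. The interpretation follows from how an outline becomes a number.

Form factor is perimeter²/(4π × area). A thin tubule of length L and width w has a perimeter of roughly 2L and an area of roughly Lw. Substituting gives approximately L/(πw). At constant width, cutting a tubule into shorter pieces therefore lowers the score. The approximation loses accuracy for very short pieces, which approach the circular minimum of 1.

Trouble arises when control mitochondria are already round dots. Almost any deformation then raises the score, including budding during fission, and an independent size measurement is needed to establish the direction of change. With branching controls near 4, that problem is absent, and the usual reading applies.

Check that the outlines follow the raw images, average the scores for each donor and condition, and compare the paired donor means. Report that exposure shifted the mitochondria from tubular networks toward a fragmented morphology.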